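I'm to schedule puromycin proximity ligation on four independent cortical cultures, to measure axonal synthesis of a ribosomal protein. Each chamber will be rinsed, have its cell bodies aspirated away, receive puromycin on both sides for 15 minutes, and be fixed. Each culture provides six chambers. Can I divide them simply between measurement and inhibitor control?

I'd be reading origin from the location of a tag, which misleads whenever a strong producer can supply its surroundings. In single-cell secretion assays, antibody wandering through shared liquid makes idle cells look productive.

With intact neurons, puromycin on the somatic side alone can put signal in axons 750 µm away within this pulse, so I'd need chambers to measure that. But such crossover needs cell bodies during labelling, and mine will already be gone. Anything they exported earlier carries no puromycin.

The simple division stands. I'll assign three chambers per culture to puromycin and three to inhibitor plus puromycin, label both sides, and count puncta per tubulin-positive area, treating the four cultures as my replicates.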